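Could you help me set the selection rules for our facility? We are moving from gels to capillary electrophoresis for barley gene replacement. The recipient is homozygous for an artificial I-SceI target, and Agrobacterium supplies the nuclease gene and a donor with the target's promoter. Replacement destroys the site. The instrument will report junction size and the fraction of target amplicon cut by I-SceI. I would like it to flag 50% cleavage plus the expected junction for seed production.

Change the flag to little or no cleavage plus a junction peak, with a completely digested recipient control in every run. Your proposed rule selects plants that usually fail to transmit targeting. Their junctions can be unlinked or uninherited, and finer sizing reveals neither problem.

Expect about one transformant in ten to resist digestion. Oversized junctions can accompany real targeting, so you can retain those resistant plants for clients who accept an imperfect junction. Put half-cut plants in leftover spaces, and release lines only after progeny confirm inheritance and both ends are checked.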